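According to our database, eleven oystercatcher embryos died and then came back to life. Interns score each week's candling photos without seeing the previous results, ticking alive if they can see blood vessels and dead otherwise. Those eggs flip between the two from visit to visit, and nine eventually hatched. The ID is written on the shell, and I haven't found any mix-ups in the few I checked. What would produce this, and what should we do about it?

Almost certainly, live embryos are being scored dead whenever a photo fails to show vessels. Oystercatcher shells are dark and blotched, so visibility changes with egg orientation, lighting and exposure, and older embryos hide their own vessels. Compare the eleven photo series in date order, matching shell markings to catch mislabelled photos.

1. Score the air cell border from the blunt end instead, since it blurs as dead contents break down. Sharp suggests alive, blurred suggests dead or infertile, and poor photos or blurring before about mid-incubation mean uncertain. Blood rings may be hidden.
2. This cue is unproven in oystercatchers, so first check interns' accuracy and agreement, blind, on eggs of known fate.
3. Photograph both ends in darkness, with a bright, cool candler and fixed exposure.
4. Check uncertain eggs for movement or with an egg heart monitor, and keep incubating them. Have someone experienced confirm deaths at another visit.
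5. Recode "dead" entries preceding confirmed life as alive, keeping the originals. Review eggs that stayed "dead" too, since the same error could inflate your mortality estimates.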